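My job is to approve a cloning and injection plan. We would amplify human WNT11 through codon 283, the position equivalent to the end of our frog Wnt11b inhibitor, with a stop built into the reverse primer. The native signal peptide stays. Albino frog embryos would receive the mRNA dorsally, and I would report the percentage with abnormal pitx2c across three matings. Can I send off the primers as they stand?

What is the evidence for that one reverse primer? Only that a different protein works when it ends there. I can trust an alignment to tell me which residues correspond, but whether an incomplete chain survives in a cell depends on the rest of its sequence too. Two close relatives could easily disagree.

This pair certainly differs in potency. The human 283 form is poorly abundant, probably unstable, and milder than the frog reagent. I could carry out every step correctly and still write off a useful human inhibitor.

It is tempting to feel reassured by the conserved cysteine and the absence of vector-encoded residues. Neither guarantees that the best endpoint passes from one ortholog to the next. Nor can I adopt a habit of cutting shorter, since taking off 12 more residues boosts human WNT11 but costs frog Wnt11b activity. I have to compare lengths.

So the order needs more reverse primers: 271, which I expect to beat 283, and a couple close by. All the constructs will go into siblings at the same dose, with full-length WNT11 and our frog inhibitor alongside. I'll blot for an epitope present in every human form and express each loading-corrected band relative to full length. I'll also replace "abnormal" with left, right, bilateral and absent, or I would be pooling overactivation with inhibition. The construct I keep should accumulate well and raise the absent count.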